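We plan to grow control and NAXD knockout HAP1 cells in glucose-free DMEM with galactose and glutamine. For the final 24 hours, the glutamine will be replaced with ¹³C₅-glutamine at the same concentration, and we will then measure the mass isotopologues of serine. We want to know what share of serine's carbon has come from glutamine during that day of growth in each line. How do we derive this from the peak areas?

Serine has three carbons, so a molecule at M+i carries i labeled atoms. Let mᵢ be the fraction of serine at that mass after natural-abundance correction. The average molecule then carries m₁ + 2m₂ + 3m₃ labeled atoms, and the labeled share of its carbon is

E = (m₁ + 2m₂ + 3m₃)/3.

Glutamine is the only enriched nutrient. If its own ¹³C enrichment is g, the share of serine carbon traced to it over that day is E/g. Partly labeled molecules count because glutamine carbon mixes with unlabeled carbon along the way.

Glutamine's limited labeling of 3-phosphoglycerate is a drawback when the aim is to compare serine synthesis between these lines, and a brief labeled glucose pulse serves that aim better. Your question, however, concerns the origin of the carbon during growth on galactose. That requires tracing a nutrient already in the medium, and a small contribution is a valid answer. Run the glutamine experiment as planned and report E/g for each line.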